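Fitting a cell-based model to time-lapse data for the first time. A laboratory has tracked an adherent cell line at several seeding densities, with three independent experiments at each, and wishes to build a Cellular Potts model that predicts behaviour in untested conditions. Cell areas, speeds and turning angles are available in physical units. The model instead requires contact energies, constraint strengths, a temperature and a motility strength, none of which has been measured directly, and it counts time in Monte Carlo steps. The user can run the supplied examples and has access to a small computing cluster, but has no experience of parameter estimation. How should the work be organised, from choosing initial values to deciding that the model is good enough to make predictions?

Fit a few parameters in stages, then test the model on data it has never seen. Reserve one whole density now, and decide what prediction error would be acceptable, using variation between the three experiments as your guide.

Start from the closest supplied example with persistent motility. Choose a pixel size giving roughly 100 to 400 sites per cell, and take target area from your measurements. Fix temperature at the example's value, often about 10, because only energies relative to it matter. Adjust area and perimeter constraints until cells keep their size but can deform, then fix those too. These do not guarantee that a cell stays in one piece, so switch on a connectivity constraint before fitting. Otherwise, propelled cells can fragment and pass through neighbours, which may produce a false rise in speed with density.

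Fit motility strength and persistence to the sparsest cultures first. Set minutes per Monte Carlo step by matching speed, aiming for at least tens of steps per frame, and keep that conversion at every density. Then fit cell-cell contact energy to the denser cultures, comparing both speed and persistence. Use observed cell densities, and include division if numbers rise appreciably during filming. Analyse simulated and real tracks with the same code and frame interval, since speeds and turning angles both depend on sampling.

A grid search is enough to begin with. Submit five to seven values per parameter, spanning about tenfold, with three to five seeds each as a cluster job array. Discard the initial settling period. Score each setting by summing squared differences in summary statistics, each scaled by its between-experiment variance, pooled across densities. Refine around the best region and watch the movies, colouring each cell separately to check that crowded cells stay whole. If more than about four parameters need fitting together, approximate Bayesian computation with pyABC or FitMultiCell is a better option.

Keep every parameter set that fits acceptably, and check that the procedure recovers known values from simulated data. The model is ready when these sets predict the reserved density within your tolerance and agree on the new prediction. If they disagree, measure whatever best separates them. This supports predictions across densities, but a new drug or substrate will need its own calibration data.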